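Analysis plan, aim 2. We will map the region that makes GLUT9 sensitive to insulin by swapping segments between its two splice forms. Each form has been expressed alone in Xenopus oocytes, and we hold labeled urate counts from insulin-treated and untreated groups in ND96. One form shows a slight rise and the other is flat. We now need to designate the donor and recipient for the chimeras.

Ordinarily the flat form would become the recipient, but ND96's 2 mM K⁺ can conceal a severalfold response through the oocyte's own insulin receptor and even invert the isoform order. Before cloning, we will repeat both treatment and uptake with the KCl replaced by equimolar NaCl, alongside ND96, with untreated and water-injected controls in each. Because K⁺ removal can shift the baselines unequally, we will compare background-corrected stimulated (S) and basal (B) uptake as both S/B and S − B. If both forms gain similar amounts, we will reconsider the swaps.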